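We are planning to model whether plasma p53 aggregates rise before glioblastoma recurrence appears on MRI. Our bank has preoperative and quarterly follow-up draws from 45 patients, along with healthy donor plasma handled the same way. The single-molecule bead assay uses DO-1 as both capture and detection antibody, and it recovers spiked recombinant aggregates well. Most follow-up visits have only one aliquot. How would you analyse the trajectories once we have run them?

Most people would thaw the whole series and fit each patient's change from baseline. Here that could spend irreplaceable samples tracking normal p53. Its native dimers and tetramers can bind DO-1 twice, which is probably why healthy plasma reads almost like patient plasma in your format. Spike recovery cannot expose this, and recombinant aggregates flatter that pairing.

First take at least ten preoperative samples and ten donor samples. Capture with DO-1, then detect in parallel with your current antibody and with biotinylated PAb240, directed at an epitope that unfolding uncovers. Commit to the version that keeps donors near the blank and sets patients apart. It will probably be the fainter PAb240 version.

Only then run the follow-up draws, keeping each patient's series on one plate. Relate log signal to subsequent recurrence as a time-varying covariate in a Cox model, using only draws taken before each event. Remember that the signal may include unfolded monomers. Distinguishing patients from donors does not establish that it predicts relapse, so confirm any association in new patients.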